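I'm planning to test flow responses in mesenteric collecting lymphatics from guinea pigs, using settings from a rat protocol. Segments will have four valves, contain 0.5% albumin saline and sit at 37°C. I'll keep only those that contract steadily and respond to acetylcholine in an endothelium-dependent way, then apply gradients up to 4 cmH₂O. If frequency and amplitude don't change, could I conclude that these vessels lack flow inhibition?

Best answer. People will ask whether cannulation stripped the endothelium, but your acetylcholine criterion deals with that.

My concern is that a stimulus range chosen for one subject is deciding whether another can respond at all. Below its own threshold, a working system is as silent as a broken one. The yeast membrane-linking complex CORVET, for instance, appears inactive on vesicles designed for a relative, because it needs far more of one lipid.

Your gradient could fall short in the same way. Length adds resistance and lowers shear, so you might publish a species difference that really comes from the dissection. For guinea pigs this is only a suspicion.

In rat mesentery, though, healthy segments with three or four valves rarely respond under your conditions, probably from insufficient shear. Most two-valve segments do, as do most long ones given 1 mM luminal L-arginine. Try both in your species, with two-valve rat segments to check the rig. Inhibition in either would show that the capacity exists, although with arginine you should call it enhanced. If you go on to test nitric oxide dependence, use separate, unsupplemented vessels, since in rats the supplement often defeats 100 µM L-NAME.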